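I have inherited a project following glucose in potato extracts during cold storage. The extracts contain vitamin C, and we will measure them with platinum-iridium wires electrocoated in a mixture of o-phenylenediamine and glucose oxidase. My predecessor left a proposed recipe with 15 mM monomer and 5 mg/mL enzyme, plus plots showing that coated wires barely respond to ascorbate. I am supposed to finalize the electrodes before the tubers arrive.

My first move is to make electrodes at 300 mM monomer and compare their glucose signals with those from the inherited recipe. The plots tell me only that the coating seals. A dilute bath can achieve that while trapping hardly any active enzyme, leaving a glucose signal tens of times smaller and vitamin C interference correspondingly larger. All that enzyme per unit of monomer looks reassuring, but it does not predict loading. If supplies are tight, I will use 1 mg/mL enzyme in the concentrated bath, where I expect little penalty.

I will coat several wires per recipe at +0.7 V versus saturated calomel for 15 minutes, calibrate toward saturation, and fit J = Jmax/(1 + KM/[glucose]). A low Jmax with a normal peroxide slope would point to missing active enzyme. Then I will pick the smallest ascorbate-to-glucose current ratio at the concentrations in our extracts.

Not every laboratory sees this monomer effect, so my own comparison gets the final say. Long-term stability is also unknown, so I will recalibrate throughout the storage period.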